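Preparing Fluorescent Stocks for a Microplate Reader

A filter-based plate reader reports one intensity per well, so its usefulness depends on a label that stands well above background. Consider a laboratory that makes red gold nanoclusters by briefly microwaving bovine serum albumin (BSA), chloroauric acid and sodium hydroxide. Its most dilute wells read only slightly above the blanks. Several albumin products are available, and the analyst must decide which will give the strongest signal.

Select for purity first, since it has the largest effect: use BSA of at least 98% that has not been defatted. Defatted protein seems cleaner, but it lacks bound fatty acids that modestly increase quantum yield. For the strongest emission, take equally pure defatted BSA and supply six moles of palmitic acid per mole of protein, or 62 µL of a 15 mg/mL ethanol solution per 40 mg. Addition before or directly after synthesis improves that protein's cluster yield by roughly a quarter. Evidence covers only one recipe, so verify the gain against equally aged wells given ethanol alone.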